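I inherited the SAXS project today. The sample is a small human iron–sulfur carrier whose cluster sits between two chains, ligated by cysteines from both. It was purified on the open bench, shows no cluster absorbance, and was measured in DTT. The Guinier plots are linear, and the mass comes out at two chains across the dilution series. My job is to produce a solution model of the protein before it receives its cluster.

Scattering gives a particle's size without identifying what joins its chains. Stray zinc could bridge these cysteines, add no color and survive DTT, so I cannot call this dimer apo yet.

I will chelate overnight at room temperature (100 mM dipicolinic acid, 25 mM MOPS, pH 7.0), exchange the buffer, and remeasure beside untreated protein at matching concentrations. I also need a folded cysteine-to-alanine mutant and anaerobic cluster add-back. If chelation splits the pair, cluster rejoins it, and the mutant stays single throughout, I will model a monomer.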